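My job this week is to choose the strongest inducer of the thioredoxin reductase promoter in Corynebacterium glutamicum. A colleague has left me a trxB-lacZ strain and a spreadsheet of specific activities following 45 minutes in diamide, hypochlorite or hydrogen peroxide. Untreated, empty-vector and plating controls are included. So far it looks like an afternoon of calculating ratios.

I should choose by mRNA and set the spreadsheet aside until the reporter passes two checks. Any of these oxidants might disable LacZ, so my best inducer could show the smallest ratio. The existing controls would give no warning.

That means growing three independent cultures and sampling each flask for RNA and activity. I'll run quantitative RT-PCR for trxB, lacZ and 16S rRNA, checking reference stability, efficiency and reactions without reverse transcriptase. Taking ΔCt as target minus 16S, I get fold induction from 2^(ΔCt untreated − ΔCt treated), provided each cycle roughly doubles the product.

I have little evidence about damage at these concentrations. My first check is therefore to give ready-made enzyme 45 minutes with each agent or solvent, keeping reductant out until the assay and including oxidant blanks. My second is to treat a constitutive fusion and watch for reduced activity per lacZ transcript. If either loss exceeds replicate scatter, I'll retest a lower dose or rely on RNA throughout. My report will show both measurements.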